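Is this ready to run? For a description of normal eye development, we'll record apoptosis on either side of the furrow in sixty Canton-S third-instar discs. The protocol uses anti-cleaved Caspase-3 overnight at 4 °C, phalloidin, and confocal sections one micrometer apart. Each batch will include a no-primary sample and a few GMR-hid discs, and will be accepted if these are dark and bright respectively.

Background from the secondary is what most readers would query, and your no-primary sample covers it. Notice, though, that your acceptance rule tests the two ends of the scale, while your subject lies somewhere near the bottom. Telling nothing from a great deal doesn't show that a method can tell nothing from a little. Every batch could pass on the strength of hid-driven killing, while all sixty Canton-S discs understate normal death and your description omits a whole zone of it.

So it needs one addition. This Caspase-3 antibody can detect induced apoptosis and still leave normal eye discs almost unlabeled. Staining for cleaved Dcp-1 sometimes brings out dying progenitors immediately in front of the furrow. Other labs see hardly any, for reasons still unknown, so find out what your Canton-S does before describing death as rare.

Give half the sibling discs anti-cleaved Dcp-1 instead, starting at 1:200, as the two rabbit antibodies can't simply share a tube. Outline the anterior eye field on maximum projections and calculate its positive pixel fraction, without changing settings or threshold between discs. If a band appears, combined knockdown of reaper, hid and grim in progenitors should nearly erase it if it is specific. If neither antibody labels much, name both in your description and say that they detected little under your conditions.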